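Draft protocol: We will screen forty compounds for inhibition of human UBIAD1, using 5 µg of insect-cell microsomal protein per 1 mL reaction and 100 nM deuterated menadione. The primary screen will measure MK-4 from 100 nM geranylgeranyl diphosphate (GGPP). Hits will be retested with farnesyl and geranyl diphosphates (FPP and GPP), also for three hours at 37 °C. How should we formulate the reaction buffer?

Comments: The substrate changes between stages, and it will be tempting to borrow one recipe from related enzymes for both. Yet conditions that strengthen one reaction may weaken another, leaving little signal to inhibit.

The likely borrowing here is the UbiA family's millimolar magnesium. It could shrink your uninhibited MK-4 signal, making partial inhibitors hard to distinguish from noise.

In these microsomes, added Mg²⁺ can suppress the GGPP reaction, which runs best without it, while stimulating the FPP and GPP reactions up to 30 mM. Not every lab finds this, so settle it before using any compounds.

1. Begin with 100 mM Tris-HCl, pH 8.5, and 1 mM DTT, adding no divalent metal.
2. Test vehicle controls for each donor at 0, 0.1, 1, 10 and 30 mM MgCl₂.
3. Give each donor magnesium only if its signal improves.
4. Confirm any apparently donor-selective hit in a shared buffer.
5. Recheck magnesium and pH whenever the enzyme preparation changes.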